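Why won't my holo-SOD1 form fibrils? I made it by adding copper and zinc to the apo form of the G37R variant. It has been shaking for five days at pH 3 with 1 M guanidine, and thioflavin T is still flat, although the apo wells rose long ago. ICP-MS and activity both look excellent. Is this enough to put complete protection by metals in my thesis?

The usual first move is to repeat the ICP-MS and activity assays, but passing them again would settle nothing. Copper can irreversibly oxidize free cysteines during reconstitution and leave both readings normal. SOD1 metalated in cells typically begins aggregating within about a day or two in your buffer when shaken with a Teflon bead at 37 °C, so five flat days deserve scrutiny.

Get some G37R that was never stripped, measure its metals, and run it beside your samples. Add reconstituted protein that you have stripped a second time.

Also check the thiols in each preparation. Treat 0.5 mg/ml protein for three hours at 37 °C with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, and run a gel. Less shifting than in never-stripped protein means thiols were lost. Mass gains of 32 or 48 Da would point to added oxygen.

Claim metal protection from this sample only if its thiols remain and stripping revives aggregation. Otherwise, build the chapter on never-stripped versus apo-protein, with occupancies. Lost thiols would not prove that oxidation caused the block, since your reconstituted sample probably holds more copper too.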